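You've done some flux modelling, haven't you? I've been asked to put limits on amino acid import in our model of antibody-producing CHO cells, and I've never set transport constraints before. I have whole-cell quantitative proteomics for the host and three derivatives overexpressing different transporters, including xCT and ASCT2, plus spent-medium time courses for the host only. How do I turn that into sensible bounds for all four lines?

I'd anchor the bounds to measured host fluxes and use proteomics only to scale the ceilings. For each amino acid, regress exponential-phase concentration against integrated viable cell density, correcting for feeds and glutamine breakdown. Convert to mmol/gDW/h (roughly 250 to 350 pg per cell) and use the 95% confidence intervals as host bounds.

For derivatives, multiply the host ceiling by 1 + f(r − 1), where r is the transporter's fold change and f its assumed share of uptake. Vary f from zero to one and don't raise minimum uptake, since whole-cell protein may not be active at the surface. The xCT ceiling may be generous, as added xCT tends to transport less per unit of protein, probably through competition for its partner SLC3A2. Any shortfall in CHO needs measuring by cystine uptake, so apply no fixed correction.

Model xCT as cystine/glutamate exchange and ASCT2 as sodium-dependent neutral amino acid exchange, loosening the matching export bounds. Then run flux variability analysis. If conclusions depend on f, collect spent medium from that derivative.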